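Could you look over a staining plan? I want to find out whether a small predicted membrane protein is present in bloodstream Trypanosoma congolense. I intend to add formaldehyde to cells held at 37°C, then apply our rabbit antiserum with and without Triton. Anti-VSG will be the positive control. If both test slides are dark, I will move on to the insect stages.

Dark slides would not establish absence. In bloodstream T. brucei, direct 37°C fixation leaves some proteins beneath the coat undetectable, even with Triton, while VSG still stains. That is reason to check your species. Split one suspension and fix half as planned. Dilute the rest with five volumes of ice-cold buffer, pellet at 4°C, resuspend cold and fix in 3% paraformaldehyde at 0°C for 10 minutes. Stain both halves with and without Triton and image them identically. Work from the cold preparation unless the warm one proves to preserve your signal.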